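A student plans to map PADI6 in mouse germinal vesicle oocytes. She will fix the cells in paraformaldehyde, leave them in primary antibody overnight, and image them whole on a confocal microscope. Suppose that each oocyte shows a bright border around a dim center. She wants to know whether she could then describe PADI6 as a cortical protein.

**1. Would those images justify her description?**

They would not. Overnight primary incubation gives PADI6, like its fellow lattice protein MATER, a false cortical ring in paraformaldehyde-fixed whole mouse oocytes and two-cell embryos. Protein that fills the cytoplasm then appears confined to the edge.

**2. Could she store the fixed oocytes and stain them briefly the next morning?**

A night in buffer before staining can produce the ring too. She should fix, permeabilize and stain within one day, allowing one hour at room temperature for the primary antibody and another for the secondary. She can then expect signal throughout the cytoplasm.

**3. How should she decide what to report?**

Because results differ between labs, she should divide one fixed batch among immediate one-hour staining, one-hour staining after a night in buffer, and overnight staining, and image all three at identical settings. A border confined to the overnight groups is an artifact. She should report the promptly stained pattern, and claim cortical enrichment only after confirming it in sections, where antibody reaches the interior directly.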